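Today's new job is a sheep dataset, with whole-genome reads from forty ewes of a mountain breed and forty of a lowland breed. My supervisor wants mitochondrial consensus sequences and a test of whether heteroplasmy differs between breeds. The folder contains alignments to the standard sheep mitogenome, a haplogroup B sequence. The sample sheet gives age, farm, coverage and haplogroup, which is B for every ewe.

Two breeds on one reference makes me pause over whether the comparison is fair. Trouble comes when samples span deep maternal lineages: the one remote from the reference can collect spurious mixed sites that survive ordinary filters, and it needs remapping to a sequence of its own. That depends on mitochondrial ancestry, though, and breed names say little about it. Every ewe here is B, and so is the reference. Neither breed lies across a deep split from it, so the supplied alignments will do.

On with the routine, then. I'll remove duplicates, retain proper primary pairs with mapping quality over 30, and ignore bases below quality 20. Coding positions with fewer than five reads count as missing, and those with a second allele at 15% or more count as mixed.

For the consensus set, I'll drop ewes exceeding the upper quartile plus 1.5 times the interquartile range on either count. The breed comparison gets a rank-sum test before and after those exclusions, and I'll inspect any extreme animal for contamination.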